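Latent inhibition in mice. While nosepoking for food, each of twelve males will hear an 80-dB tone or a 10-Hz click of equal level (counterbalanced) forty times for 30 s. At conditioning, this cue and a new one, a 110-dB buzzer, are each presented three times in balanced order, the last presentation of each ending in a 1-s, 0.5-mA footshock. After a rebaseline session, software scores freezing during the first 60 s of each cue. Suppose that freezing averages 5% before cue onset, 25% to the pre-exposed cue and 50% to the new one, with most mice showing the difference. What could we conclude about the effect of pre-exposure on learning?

Let's start with what the comparison needs. Latent inhibition means poorer learning about a cue because it is familiar, so our two cues must be equally easy to condition apart from that history. The standard fear procedure, worked out largely in rats, uses moderate tones, clicks and lights that provoke little fear by themselves and can swap roles. Do ours qualify? The tone and click do, but we only counterbalance them against each other. The new cue is always the buzzer, and it is 30 dB louder, which is about thirty times the sound pressure.

That gives us two problems. First, more intense cues generally condition faster, and with only one shock per cue we are measuring early learning, where salience matters most. Second, 110 dB is hardly neutral to a mouse. It is in the range used to evoke startle, and it can be aversive and provoke freezing without any pairing, especially once shocks have sensitized the animal.

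How big would these effects need to be? Together they need to supply 25 percentage points of freezing, which is quite plausible for such different sounds. The 5% baseline tells us that the mice aren't simply freezing to the chamber, but says nothing about their response to the buzzer itself. Nor does consistency help us, because every mouse gets the same imbalance.

So we can conclude that the mice freeze more to the buzzer, but not that pre-exposure weakened learning. Latent inhibition may well contribute, yet we could see this pattern with none at all. We should rerun with the 80-dB tone and click as the two conditioned cues, pre-exposing half the mice to each and using the other as the new sound. Less freezing to the pre-exposed cue under both assignments would then support latent inhibition.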